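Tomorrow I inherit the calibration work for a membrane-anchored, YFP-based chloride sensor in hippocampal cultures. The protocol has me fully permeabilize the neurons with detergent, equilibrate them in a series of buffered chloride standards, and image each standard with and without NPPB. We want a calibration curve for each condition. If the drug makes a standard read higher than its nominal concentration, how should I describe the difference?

The usual reading is a drug artifact, and its flaw is that an intact cell can really gain chloride. NPPB raises the signal in cultured hippocampal neurons, probably through chloride, judging from a few cells without pH data. But mine will be fully permeabilized. Neither depolarization nor weakened extrusion can build up chloride when the interior exchanges freely with the bath, so each standard sets the concentration. I will fit both curves as planned and describe any offset as the drug's effect on the readout.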